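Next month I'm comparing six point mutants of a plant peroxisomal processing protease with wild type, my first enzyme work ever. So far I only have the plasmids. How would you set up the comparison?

Spend the first two weeks getting wild type working alone. Assuming this is DEG15, bacterial preps can act as general proteases without specific PTS2 processing, even with calcium and calmodulin. If yours processes properly, purify all seven proteins in parallel and compare their initial cleavage rates on thiolase.

- Sequence the plasmids now, and add a catalytically dead mutant if you lack one, to reveal contaminating proteases.
- Express His-MBP fusions in E. coli overnight at 18 °C with 0.2 mM IPTG. Purify without protease inhibitors, match amounts by the full-length band, and assay fresh, since DEG15 can degrade overnight. Freeze spare single-use aliquots.
- Require wild type to cut both thiolase and glyoxysomal citrate synthase precursors, C-terminally tagged, to mature size on a 12% gel. Don't rely on malate dehydrogenase, which even unrelated proteases can process in vitro.
- Start with 2 µM substrate and 0.2 µM enzyme in 50 mM HEPES pH 8, 100 mM NaCl and 1 mM DTT at 30 °C, with and without 2 mM calcium plus calmodulin. Stop samples in hot SDS buffer at 0, 10, 30, 60 and 120 minutes.
- Adjust the enzyme to get several points below about 20% cleavage, because late endpoints make slow mutants look normal.

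Report rates relative to wild type run the same day, ideally from three independent preparations. Retest inactive mutants overnight with tenfold more enzyme, and check for aggregation by gel filtration before blaming catalysis. If wild type won't express solubly, wheat germ translation may give you a rough ranking, subject to the same substrate test.

If wild type fails that test, complement an Arabidopsis deg15 knockout with each variant, keeping its C-terminal targeting signal. Blot for thiolase processing and confirm that each variant protein accumulates. This takes months, so order seed now.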